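## Two contigs can be two separate inserts

A fosmid that gives two unjoinable short-read contigs can be one circle carrying two inserts, separated by two full vector backbones. The contigs can total a normal insert length, a little over 30 kb, so size does not exclude this. Treating them as one insert with a gap then links genes that need not be neighbours, or even come from the same organism.

An untested explanation is that ligation builds the double circle, and that short-read assembly and vector removal conceal it. Two fosmids could instead have fused inside the cell. The advice is the same either way.

## Resolve the circle with long reads

Before claiming linkage between the contigs, sequence the fosmid with long reads, such as Oxford Nanopore MinION, and assemble the full circle with the vector retained. Look for reads running from one insert through a whole backbone into the other. Confirm the assembly with a restriction digest that cuts the inserts but not the vector. Cutting within the vector can give identical fragments from a double circle and two separate fosmids.

If vector separates the inserts, annotate them and assign their taxonomy independently. Subclone to find which one confers any phenotype.

## Count vector junctions while long reads are pending

If you have only short reads, count the contig ends adjoining vector, using data from a restreaked colony before vector removal. A known single-insert control should show two. If all four ends adjoin vector, treat the contigs as unlinked. This count cannot distinguish a double circle from two separate fosmids. If only one end of each contig adjoins vector, despite good coverage at all four, one interrupted insert is likely. Confirm this by sequencing a PCR product across the gap.

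## When the single-insert reading holds

The double construct is established for pEPIFOS-5 carrying cow rumen metagenomic DNA. Its frequency is unknown, and other vectors and libraries cannot be assumed safe. In practical experience, unjoined contigs can be common within a library, but they do not by themselves prove a double construct.

Routine annotation is right when a clone gives one full-sized contig with vector at both ends and no other insert sequence. Short reads also suffice for gene order within a well-supported contig.

Treat two contigs as one insert when reads or a sequenced PCR product join them without intervening vector. Until then, report their linkage as unknown and resolve the construct.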